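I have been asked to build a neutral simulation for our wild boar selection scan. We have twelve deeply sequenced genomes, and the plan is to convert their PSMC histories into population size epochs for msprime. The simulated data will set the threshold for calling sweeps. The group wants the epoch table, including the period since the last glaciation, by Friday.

A single genome holds little information about recent coalescence, so its youngest size estimates can depend heavily on the interval boundaries. If I copy a spurious boom and crash into msprime, our sweep threshold inherits it. Simply subdividing the first interval everywhere won't protect me, since that can erase one boar's spike and give another boar a new one.

I therefore need thirty-six runs, with each genome under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` and otherwise identical settings. Only the first can expose a peak that both subdivisions introduce.

For each boar, I'll divide every recent interval's Ne by that of its higher neighbor and take the pattern with the mildest worst spike, defaulting to unsplit when all look clean. Broad humps stay. A spike present in all three leaves that epoch unresolved.

Before exporting, I'll check agreement at older times, bootstrap the selections and record each pattern. This rule can't guarantee the true history, so I'll compare the younger epochs with SMC++ and take nothing from PSMC for roughly the latest thousand generations.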